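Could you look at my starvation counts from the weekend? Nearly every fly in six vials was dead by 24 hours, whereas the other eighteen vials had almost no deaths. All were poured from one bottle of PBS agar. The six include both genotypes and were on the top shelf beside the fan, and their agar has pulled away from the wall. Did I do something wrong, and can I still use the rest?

Those six vials almost certainly dried out. Agar pulling from the wall, a spot beside the fan and deaths in both genotypes all point to desiccation, which can kill flies within a day. It's an easy placement mistake, and the other eighteen argue against a bad bottle.

You can use the rest if their agar is still plump and both genotypes have enough vials. Exclude the six entirely and record why. Keep scoring, and check whether vials nearer the fan die earlier within each genotype. If they do, include position in the analysis and confirm the result with a repeat.

The PBS is a separate concern. At 1× it makes the flies' only water salty, which can shorten survival, and drying concentrates it further. Your eighteen vials still compare the genotypes under the same conditions, but a difference could partly reflect salt tolerance, so confirm it on water agar before calling it starvation resistance.

Next time, pour 5 to 10 mL of 1% agar in plain water per vial and replace the vials every two days. Keep them away from the fan in a loosely lidded box with wet towels, mix the genotypes across the rack, and rotate it at each count. Including a few PBS vials of each genotype will show how far this weekend's numbers were affected.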